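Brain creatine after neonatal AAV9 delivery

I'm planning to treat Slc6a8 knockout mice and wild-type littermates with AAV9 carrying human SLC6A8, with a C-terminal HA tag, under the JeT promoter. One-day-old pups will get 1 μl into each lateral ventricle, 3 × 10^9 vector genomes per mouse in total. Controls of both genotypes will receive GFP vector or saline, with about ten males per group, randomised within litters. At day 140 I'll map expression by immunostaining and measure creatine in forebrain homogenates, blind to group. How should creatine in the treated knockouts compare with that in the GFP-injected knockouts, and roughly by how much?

I start with the HA tag, because it is attached to the protein that has to do the work. A C-terminal addition could disturb trafficking, and immunostaining would not prove transport. However, HA is only nine residues, and this tail is cytoplasmic and away from the substrate pathway. Transporters in this family commonly tolerate terminal tags. It would take a near-complete loss of function to erase the gain, which I think unlikely. Comparing uptake by tagged and untagged constructs in cultured cells would resolve any smaller penalty.

Next I consider the delivery and controls. Capsid, GFP, cooling and needle injury could each stress a neonatal brain, but none supplies a route for creatine uptake, and the saline groups will expose any appreciable GFP effect. Some vector may stick to plastic or reflux along the needle, which would reduce coverage without reversing the effect. At harvest, phosphocreatine rapidly becomes creatine, so I would freeze all samples promptly and use unfixed tissue, but matched handling should preserve the comparison.

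Coverage seems the real limit on size. Neonatal ventricular AAV9 reaches many forebrain neurons, and expression should persist in them to day 140. But the dose is modest, JeT is a fairly weak promoter, and dividing glia dilute the vector. Brain endothelium will probably remain largely uncorrected, restricting entry from blood, although transduced cells can still capture and retain locally made creatine and whatever gets in. A homogenate averages these cells with all the uncorrected ones.

I therefore expect treated knockouts to have clearly more forebrain creatine than GFP-injected knockouts, while remaining below wild type. My rough estimate is a 1.5- to 2.5-fold increase, for example from about 20% of wild-type levels to 30–50%, with the exact gain depending on how widely the vector is expressed.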